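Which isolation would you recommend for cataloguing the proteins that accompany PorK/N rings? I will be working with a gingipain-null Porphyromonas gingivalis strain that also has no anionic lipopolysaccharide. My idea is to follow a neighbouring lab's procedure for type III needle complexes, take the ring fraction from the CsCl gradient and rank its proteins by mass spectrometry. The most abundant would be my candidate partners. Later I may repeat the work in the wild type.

Lyse with detergent first, then digest and wash the high-speed pellet before running your gradient. Your neighbours' procedure uses lysozyme on unlysed cells, and with your mutant it buries PorK/N under OmpA-like proteins. They would top your list whether or not they touch the rings.

Extract on ice for 45 min in buffered 1% dodecyl maltoside (DDM), clarify at 10,000 × g for 25 min, and sediment at 142,000 × g for 40 min. Suspend that pellet in 50 mM Tris pH 7.5 with 500 mM NaCl, 5 mM EDTA, 1% DDM and protease inhibitors. Give it 15 min at 37 °C with 0.5 mg/mL lysozyme, sediment it again, and proceed to CsCl. PorK and PorN will then be the main proteins in their fraction.

PorL and PorM are not recovered this way, so absence from your list will not rule out a partnership. Late digestion also yields rings from a wild type with LDAO in place of DDM, though you would need to check for any gain in purity there.

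Start with the mutant, and follow up the minor proteins that consistently peak with the rings.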